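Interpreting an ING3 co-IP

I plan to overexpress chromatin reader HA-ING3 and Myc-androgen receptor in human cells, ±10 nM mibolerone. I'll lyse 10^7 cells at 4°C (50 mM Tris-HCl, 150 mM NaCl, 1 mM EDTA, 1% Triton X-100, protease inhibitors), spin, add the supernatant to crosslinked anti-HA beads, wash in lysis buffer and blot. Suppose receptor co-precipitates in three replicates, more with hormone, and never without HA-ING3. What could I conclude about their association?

Let's ask what changes between our lanes. Omitting HA-ING3 tests whether receptor sticks to the beads, but it also removes anything ING3 carries with it. Since both proteins bind chromatin, a DNA bridge would pass that control, and hormone could strengthen it.

How much bridging material should we expect? We are lysing gently at 150 mM salt, without sonication, with EDTA restraining nucleases, and then spinning. Most chromatin should remain long and end up in the pellet. Bridging would need enough soluble fragments carrying both proteins to explain the band, which is possible but not the likeliest source here. A parallel sample with ethidium bromide, or with Benzonase and magnesium in excess of the EDTA, would check it.

Next, hormone changes more than binding. Mibolerone stabilizes the receptor and moves it into the nucleus, altering how much reaches our supernatant. That doesn't cancel against the no-bait control, and it could readily explain a modest increase. We therefore need to compare co-precipitated receptor with both soluble receptor input and recovered HA-ING3.

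We can conclude that overexpressed ING3 and androgen receptor specifically associate in soluble cell extracts, with more receptor recovered after hormone. If the increase survives normalization, we can call the association hormone-enhanced. The result does not establish direct contact, which needs purified proteins, or association at native levels, which needs an endogenous experiment.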